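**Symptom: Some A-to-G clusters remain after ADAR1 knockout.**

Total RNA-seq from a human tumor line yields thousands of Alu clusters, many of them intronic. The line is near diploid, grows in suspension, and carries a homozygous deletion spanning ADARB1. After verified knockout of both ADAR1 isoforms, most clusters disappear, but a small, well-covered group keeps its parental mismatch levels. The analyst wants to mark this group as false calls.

**Action:** Mark them as false. Survival after ADAR1 loss is misleading when ADAR2 remains to edit repeats, particularly intronic ones. ADARB1 encodes ADAR2, however, so this knockout already lacks both enzymes and is a valid negative control.

Compute G/(A+G) over each cluster's reference adenosines in both samples. Accept clusters that drop by at least 85%, reject essentially unchanged ones, and leave the rest ambiguous. Experience with residual editing varies among laboratories, so confirm that calling the knockout independently gives no excess of editing-type clusters over C-to-T and G-to-A controls.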